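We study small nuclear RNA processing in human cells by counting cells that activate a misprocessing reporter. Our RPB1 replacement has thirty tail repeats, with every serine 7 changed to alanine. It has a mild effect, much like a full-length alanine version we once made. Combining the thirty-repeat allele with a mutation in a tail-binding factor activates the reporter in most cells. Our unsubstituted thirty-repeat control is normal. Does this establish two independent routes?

It does not yet, because human RPB1 has fifty-two repeats, and losing twenty-two is a third mutation. Shortening can turn epistasis into synergy without disturbing your control or the agreement between your alanine single mutants. Put the full-length alanine allele at the endogenous locus, add the factor mutation, and measure it alongside both singles and wild type in biological replicates. A double resembling the stronger single supports one route. Persistent synergy makes two more plausible, without proving it. Nobody knows how often length changes the answer, so let this test decide.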